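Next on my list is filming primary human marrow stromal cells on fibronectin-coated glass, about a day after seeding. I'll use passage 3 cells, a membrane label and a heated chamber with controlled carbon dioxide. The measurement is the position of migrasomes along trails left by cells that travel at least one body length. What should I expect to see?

The usual fear with filming is that cells cool or the medium drifts in pH, but the chamber takes care of both. I should also ask whether I'm favouring one source of a product while neglecting another. That costs something whenever the neglected source would add to the measurement. In total migrasome counts it does, because stationary cells make them as their edges recede, and poly-L-lysine beats fibronectin, probably by anchoring fibres better.

My measurement has no such second source. A cell that stays in place leaves no migration trail, however many migrasomes surround it. I need crawling, and fibronectin suits that.

I'll coat at 5 µg/cm² and leave room between cells. Only a minority are likely to supply usable trails. On those I expect migrasomes along fibres, at branches and at tips, and I'll map both the small triangular and larger rounded ones.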